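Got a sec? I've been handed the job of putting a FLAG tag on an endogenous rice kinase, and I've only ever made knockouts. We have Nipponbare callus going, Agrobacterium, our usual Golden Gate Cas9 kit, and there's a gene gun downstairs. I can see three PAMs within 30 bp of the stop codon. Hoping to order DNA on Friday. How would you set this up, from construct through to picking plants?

I'd use prime editing through your usual Agrobacterium route. A single FLAG is only 24 bp, within its range, whereas Cas9 with a homology donor rarely works in rice. Your kit's nuclease won't do, so request a rice-optimised PEmax-type vector now.

Choose the two guides nicking closest upstream of the insertion point, reading along the PAM strand. For Friday, order each as an epegRNA with a primer binding site melting near 30°C (usually 8 to 13 nt). The template should place FLAG immediately before the stop, carry 15 to 20 nt of homology beyond it, and silently disrupt the PAM or seed if the insertion doesn't. Add primers for a 200 bp flanking product.

Compare the designs in protoplasts if that's routine. Otherwise, regenerate 50 to 100 independent events each, allowing three to four months. Look for the size shift on 3% agarose and sequence positives, since partial insertions and scaffold fragments occur. Keep three independent lines, pick T-DNA-free T1 homozygotes, and blot against wild type.

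If the kinase is scarce, use 3xFLAG with paired pegRNAs, provided two guides face each other.

The gun is your fallback: bombard your Cas9 plasmid with a blunt, 5'-phosphorylated, phosphorothioate-protected duplex encoding tag and stop. This needs a cut just before the native stop, and many inserts will be reversed or frameshifted.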